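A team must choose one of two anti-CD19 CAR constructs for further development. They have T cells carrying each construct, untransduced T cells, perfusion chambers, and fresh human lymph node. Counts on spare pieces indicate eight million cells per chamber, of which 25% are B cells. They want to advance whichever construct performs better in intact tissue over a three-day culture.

**1. What must be settled before the constructs can be ranked?**

The tissue must keep its B cells. Standard collagen sponges let lymphocytes wash away and reduce viability, which obscures killing. Instead, set four 3 mm cubes in 300 µL of 0.5% agarose at 40 °C, omit the sponges, and perfuse with 10 mL of medium.

**2. Must the gel come off before dosing?**

No. Although its pores seem too small, some circulating CAR T cells reach the tissue, by an unknown route. At 24 hours, add CFSE-labeled cells to the medium. A 1:1 dose here is 8 million × 0.25 = 2 million. Harvest 48 hours later.

**3. Which measurement should decide the choice?**

Compare live B cells with those in matched tissue given untransduced cells. Score entry separately in sections, expecting a couple of percent of cells at most, because more entry need not mean more killing. Repeat across donors, since evidence for this assay is limited and it is not known to predict patient responses.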